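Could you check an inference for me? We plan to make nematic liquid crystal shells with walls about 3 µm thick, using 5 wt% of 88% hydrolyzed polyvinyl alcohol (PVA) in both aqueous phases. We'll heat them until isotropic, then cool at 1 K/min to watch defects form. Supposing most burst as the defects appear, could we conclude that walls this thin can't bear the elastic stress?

Your defects appear at the very moment when the stabilizer finds a different phase beneath it, so two explanations share one timing. A protective layer may partly enter a disordered liquid and be driven out when order comes back, leaving gaps. That is only a proposed mechanism, but your PVA has residual acetate groups that might behave this way. You could end up reporting a thickness limit that really belongs to the polymer.

In short-pitch cholesteric shells, 5 wt% of 80–89% hydrolyzed PVA can see the shells through heating, only for them to rupture seconds after order returns. Grades of 98% and above keep them whole. For your nematic this is a suspicion, and the effect may be milder.

Make shells of matching thickness with 5 wt% of at least 98% hydrolyzed PVA on both sides, dissolved at 90–95 °C. Run both batches through the same program, filming and counting. Record textures too, since in cholesterics high hydrolysis largely removes the alignment change near clearing. If the new batch survives, thinness alone wasn't responsible, and you should use that grade whenever you clear the shells.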